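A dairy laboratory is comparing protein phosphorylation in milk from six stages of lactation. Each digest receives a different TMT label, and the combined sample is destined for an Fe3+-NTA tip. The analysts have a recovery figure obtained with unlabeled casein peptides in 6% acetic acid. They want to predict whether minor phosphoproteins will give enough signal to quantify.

Suppose a channel contains an amount A of some phosphopeptide and the tip recovers a fraction r. Its signal scales with rA. Another channel gives rB, so their ratio is A/B whatever r may be. Detection thus depends on a quantity that ratios cannot show.

Nor can the casein figure supply r. Once they carry TMT, phosphopeptides may slip past Fe3+-NTA, and TiO2 too, under previously adequate conditions. To raise r on Fe3+-NTA, prepare both tip and desalted sample in 0.5% aqueous acetic acid, close to pH 3. Weaker competition from the acid may explain the improvement, but that is unproven.

To find r, let a labeled pilot contain a total T of one peptide, expressed as peak area. Its eluate gives E = rT. Drying, desalting and gently re-enriching the flow-through and washes gives F, which is at most (1 − r)T. It follows that r is at most E/(E+F).

For an absolute value, compare labeled standards introduced before and after enrichment. Base the signal prediction on that value, because experience with human cells establishes neither the yield nor the best acid concentration for milk.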